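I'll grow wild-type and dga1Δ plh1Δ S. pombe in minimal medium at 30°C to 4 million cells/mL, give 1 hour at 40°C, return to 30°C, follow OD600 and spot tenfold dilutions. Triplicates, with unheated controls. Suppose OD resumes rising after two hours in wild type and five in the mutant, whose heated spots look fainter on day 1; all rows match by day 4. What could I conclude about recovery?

My first thought is that killing could masquerade as a lag. Three extra hours is roughly one doubling in minimal medium, and tenfold spots could easily miss a twofold loss. But if half the mutant cells died and the rest restarted at two hours, OD would still climb roughly 50% by hour five, even with dead cells scattering light. To keep that rise below about 10%, I'd need around 90% killing, which would shift the spots by a whole dilution.

Could day 4 hide that shift? Dense spots saturate, but dead cells cannot supply colonies at the dilute end. Assuming 5 µL spots, I start with roughly 20,000 cells and reach about 20 at the thousandfold dilution, where a tenfold loss would show. Nutrient exhaustion seems unlikely too, since 4 million cells/mL leaves roughly three doublings.

With matching dilute spots and comparable unheated controls, I'd conclude that the mutant resumes growth about three hours later after heat shock, without a major loss of viability. The faint day 1 spots fit that delay. Dga1 and Plh1, and by inference triacylglycerol synthesis, support prompt recovery, although excluding a modest survival difference would take colony counts.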